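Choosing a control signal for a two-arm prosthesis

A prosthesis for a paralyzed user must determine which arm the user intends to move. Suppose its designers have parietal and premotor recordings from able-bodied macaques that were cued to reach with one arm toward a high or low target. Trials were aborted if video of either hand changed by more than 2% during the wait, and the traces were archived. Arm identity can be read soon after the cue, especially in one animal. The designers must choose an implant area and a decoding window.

Choosing the highest neural decoding accuracy could select a signal the user will never produce. A monkey can pass a 2% threshold while slightly shifting the instructed hand. A decoder may then exploit feedback from that shift, which a paralyzed arm would not supply.

Before ranking areas, therefore, try to read the instruction from the hands. Express each hand's luminance and centroid position relative to pre-cue values, since a reference during the cue can absorb early motion. Within each monkey's accepted trials, predict the instructed arm by cross-validated linear discriminant analysis, covering cue and delay, and compare against shuffled labels. Repeat for target height to establish the extent of the problem. Inspect the hands individually, as the habit may be one-sided, and compare their timing with neural tuning.

This outcome should govern the design. Treat tuning as possibly movement-related in any monkey whose motion reveals the arm, and favor areas and windows that work in monkeys whose motion does not. If no animal qualifies, the choice remains provisional.

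Where animals differ, estimate what they share. For each area, separate activity by task factor with demixed principal component analysis, fitted both per animal and to pooled neurons. Use cross-validated regularization and enough components for most variance, such as 30. Join each component's time courses across conditions, and keep pooled components that correlate at 0.6 or more, ignoring sign, with some component in every animal. Reconstruct each animal's centered rates X as FDX, using the retained decoder D and encoder F for its neurons. Reassess tuning, confirm that the ranking survives neighboring cutoffs, and document the dropped components, their variance, and their source animals.

The resulting agreement is partly imposed, because filtering discards true individual differences and passes common artifacts. Evidence that twitches explain early tuning is limited and correlational, so an early window deserves testing before dismissal. Video also misses isometric contraction, which requires electromyography, and missing traces leave small movements unexcluded.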